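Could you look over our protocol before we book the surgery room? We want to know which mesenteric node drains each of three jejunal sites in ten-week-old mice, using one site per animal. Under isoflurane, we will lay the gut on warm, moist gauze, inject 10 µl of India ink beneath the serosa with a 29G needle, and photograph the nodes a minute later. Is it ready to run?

Not quite. You are inferring a route from where a marker ends up, which asks two things of the marker: it must stay where you put it, yet enter the channels leading away. One that is too immobile hides real connections, while one that wanders picks up the neighbours' connections too. Being easy to see guarantees neither property.

In the mouse gut wall, India ink meets only the first requirement. Expect a tidy black spot with no visible drainage, even after a perfect injection. You could use up the cohort correcting your technique, or decide that those sites drain somewhere out of view. Graphite suspension fails in the same way, whereas 2% Evans blue or Chicago blue drains but spreads too widely to separate your sites.

Replace the India ink with black Chinese calligraphy ink, which stays local and reaches the node within seconds. The AMI brand is known to work. Although both inks contain carbon, they are not interchangeable, perhaps because of particle size or binder.

Pilot your bottle, as supplied, in the ileum. Bring the nodes into view, start recording, and inject 10 µl with the needle horizontal and bevel up, looking for a small subserosal pocket. Move on to the jejunum only if the deposit stays compact and a lymphatic and its node darken within a minute.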